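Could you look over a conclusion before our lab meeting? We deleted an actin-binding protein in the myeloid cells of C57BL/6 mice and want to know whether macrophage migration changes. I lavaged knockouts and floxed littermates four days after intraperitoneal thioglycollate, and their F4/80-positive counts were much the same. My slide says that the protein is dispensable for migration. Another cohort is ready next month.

Hold that slide. Sluggish macrophages may both arrive and depart slowly, leaving the total normal.

In the next cohort, randomize each genotype on day 4 to intraperitoneal LPS (1.25 µg in 250 µL) or PBS, and lavage four hours later. Pilot the LPS to confirm that control counts fall. Calculate retention as the LPS count divided by the PBS count, using geometric means. Higher knockout retention suggests impaired exit, so test the genotype-by-treatment interaction on log counts.

Whatever you find, also run transwells on LPS-unexposed macrophages, with and without MCP-1, before concluding anything about migration.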